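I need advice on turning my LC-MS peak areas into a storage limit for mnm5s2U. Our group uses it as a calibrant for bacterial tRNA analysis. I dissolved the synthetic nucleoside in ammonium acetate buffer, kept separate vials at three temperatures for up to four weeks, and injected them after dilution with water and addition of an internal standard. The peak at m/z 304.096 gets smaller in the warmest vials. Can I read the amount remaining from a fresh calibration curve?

Yes, a fresh curve for the free nucleoside is the right tool here.

That single ion can undercount mnm5s2U when the residue has to be released from RNA by Benzonase, venom phosphodiesterase I and alkaline phosphatase. Some can then stay in a dinucleotide or appear as an unidentified product 154 Da heavier, apparently during cleavage. Your vials started with free nucleoside and went to the instrument without any digestion, so that source of error is absent. Intact nucleoside is also exactly what you want to measure.

1. Choose your acceptance limit before fitting the data, for example at least 95% of the starting concentration.

2. For each analytical run, prepare fresh calibrants in the same final buffer as the diluted samples. Cover the full expected range and use the same internal standard concentration throughout.

3. Inject samples in random order, with blanks and a repeated quality control solution to reveal carryover and drift.

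4. Integrate m/z 304.096 at the retention time of the standard, and confirm identity with the protonated base fragment near 172.05.

5. Fit the analyte-to-internal-standard area ratio against concentration. Read each sample from that line and multiply by its dilution factor.

6. Calculate percent remaining = 100 × C(t)/C(0), treating separate vials as replicates. Check that the vials have not lost solvent, since evaporation can hide degradation.

7. Plot the results for each temperature. If ln[C(t)/C(0)] falls linearly with time, its slope is −k, and the time to reach 95% is 0.0513/k. Set the storage limit conservatively from the confidence interval, and keep it within the four weeks you tested.

If the controls hold steady, read the decline in the warm vials as a real loss of calibrant from solution, and store your working stocks at a temperature that meets your limit.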